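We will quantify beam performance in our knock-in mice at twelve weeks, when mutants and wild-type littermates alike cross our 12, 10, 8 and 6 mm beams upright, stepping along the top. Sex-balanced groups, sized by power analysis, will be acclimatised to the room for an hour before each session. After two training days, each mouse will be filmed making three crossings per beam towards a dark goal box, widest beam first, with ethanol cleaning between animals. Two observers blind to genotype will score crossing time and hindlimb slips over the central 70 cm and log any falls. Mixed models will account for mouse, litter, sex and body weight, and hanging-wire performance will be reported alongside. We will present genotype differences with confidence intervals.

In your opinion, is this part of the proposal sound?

Slip counts and crossing times are only comparable if both genotypes perform the same movement, so that is what I check first. A mouse that straddles the beam and drags itself along can register few slips despite severe impairment, although results differ between labs on how far crawling masks a deficit. Here, however, both genotypes cross every width upright and step along the top at the age being tested. Hindlimb slips should therefore mean the same thing in both groups, and I see no need for an additional posture score.

Could the task instead be too easy? Successful crossing does not imply error-free crossing, and a 6 mm beam is narrow enough to challenge an adult mouse's foot placement. The range of widths gives subtle deficits room to emerge. Should the groups perform similarly, the confidence intervals will show how large a difference remains plausible.

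The fixed order also deserves thought, because narrower beams coincide with more practice and more fatigue. That would complicate a claim about width alone, but the comparison here is between genotypes that experience the same sequence. Two training days should reduce early learning effects, and twelve short crossings are a modest workload. Hesitation could inflate times, although acclimatisation, the dark goal box and scoring only the central 70 cm limit its influence, while slips provide a measure less dependent on motivation.

I also wonder whether size or weakness could pass for poor coordination. Body weight is in the model, and hanging-wire performance gives useful context on strength. Moreover, the proposal promises to quantify beam performance without attributing any difference to a particular neural mechanism. Logging falls keeps failed crossings visible, and accounting for mouse and litter prevents repeated runs from being treated as independent animals.

I would go ahead as planned. None of these concerns holds up strongly against the stated design, and I am fairly confident that the risk of a misleading genotype comparison is low, chiefly because the chosen measurements suit the way these mice actually cross at twelve weeks.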